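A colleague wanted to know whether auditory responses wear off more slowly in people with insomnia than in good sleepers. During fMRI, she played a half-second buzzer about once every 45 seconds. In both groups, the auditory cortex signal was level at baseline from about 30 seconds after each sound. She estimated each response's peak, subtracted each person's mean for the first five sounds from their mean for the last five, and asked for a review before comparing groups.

The sounds are about 45 seconds apart, and the signal settles well before the next one arrives. Each peak therefore starts from a recovered baseline.

Early-to-late comparisons become misleading when brief stimuli are packed into a block. There, the undershoot from each stimulus subtracts from the responses that follow, so a group with shallower undershoots keeps a higher plateau and seems to adapt less. Such a design requires measuring the dip after the block and accounting for it before interpreting the decline.

Here, any undershoot has ended some 15 seconds before the next buzzer. Even if its depth differs between groups, it cannot accumulate or pull down the later peaks. Matching or adjusting for it is unnecessary and could remove part of a real effect.

She should proceed as planned. She can compare the late-minus-early scores with Welch's t test and report the group difference with its confidence interval, alongside the early amplitudes. With similar starting responses, a less negative score in the insomnia group would support reduced habituation.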